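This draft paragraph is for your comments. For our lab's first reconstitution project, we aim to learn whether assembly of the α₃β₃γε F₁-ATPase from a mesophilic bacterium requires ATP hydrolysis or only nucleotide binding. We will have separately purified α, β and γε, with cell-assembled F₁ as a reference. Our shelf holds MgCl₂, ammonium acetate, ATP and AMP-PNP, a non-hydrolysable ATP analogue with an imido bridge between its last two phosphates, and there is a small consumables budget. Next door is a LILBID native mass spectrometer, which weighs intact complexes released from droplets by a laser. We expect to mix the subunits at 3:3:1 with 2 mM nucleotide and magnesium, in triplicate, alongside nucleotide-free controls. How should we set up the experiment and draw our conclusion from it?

The inference depends on what nucleotide each mixture really contains. The subunits arrive first, possibly with nucleotide from purification. Exchange into ammonium acetate with MgCl₂, needed anyway for the spectrometer, removes the free portion, and the nucleotide-free control shows whether any remainder suffices for assembly.

AMP-PNP arrives next. Commercial stocks can contain traces of ATP, and just 0.1% of 2 mM is 2 µM, comparable to likely subunit concentrations. Assembly might need only one hydrolysis event per complex, so contamination could make a hydrolysis-dependent process appear to need only binding. Neither triplicates nor the nucleotide-free control would reveal this.

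The analogue must then bind. Its imido bridge alters geometry and hydrogen bonding, so it may fail to induce the assembly-competent shape, although findings on this vary between laboratories. A negative result therefore would not establish a need for hydrolysis. Meanwhile, newly formed F₁ in the ATP tube makes ADP, so even that tube does not identify the effective nucleotide.

Finally, the complexes enter the droplets. Salt adducts and laser-induced dissociation could obscure them, but LILBID is known to be relatively salt-tolerant, and cell-assembled F₁ under matching conditions will show whether the intact complex survives. Detection is therefore already controlled, whereas both nucleotide ambiguities remain real risks.

The budget should go on hexokinase with glucose, to strip ATP from the stocks, and on ADP, to provide a second binding-only condition. Treat the AMP-PNP and ADP shortly before use, then remove the hexokinase by ultrafiltration, since its mass lies near those of α and β. Mix subunits at 3:3:1 near neutral pH with magnesium and 2 mM ATP, cleaned AMP-PNP, cleaned ADP or no nucleotide, in triplicate. Compare the intact α₃β₃γε signal at matched times and laser settings.

Assembly above the nucleotide-free level with either cleaned nucleotide, particularly at yields approaching that with ATP, would be strong evidence that binding suffices. Equal assembly without nucleotide would mean that none needs adding. Assembly with ATP alone should be reported as consistent with a hydrolysis requirement, while leaving open that only authentic ATP binds in the right way.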